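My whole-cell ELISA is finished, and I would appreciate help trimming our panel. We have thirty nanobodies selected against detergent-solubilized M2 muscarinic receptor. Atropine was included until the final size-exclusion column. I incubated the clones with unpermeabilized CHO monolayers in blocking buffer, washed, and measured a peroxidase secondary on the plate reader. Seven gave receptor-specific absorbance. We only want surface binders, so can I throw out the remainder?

The atropine in your purification matters here. Despite that last column, some clones may need it in the pocket to bind the cell surface, and your ELISA supplied none. Others may need a different ligand. Before discarding anything, replate all thirty with vehicle, atropine, an agonist, and two antagonists of differing size and chemistry. Pretreat at 10 µM, going higher for weak ligands, and keep the receptor saturated during nanobody incubation, washes, and secondary incubation. Retain every clone that clearly exceeds drug-matched parental cells in any condition, and check the others after permeabilization.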